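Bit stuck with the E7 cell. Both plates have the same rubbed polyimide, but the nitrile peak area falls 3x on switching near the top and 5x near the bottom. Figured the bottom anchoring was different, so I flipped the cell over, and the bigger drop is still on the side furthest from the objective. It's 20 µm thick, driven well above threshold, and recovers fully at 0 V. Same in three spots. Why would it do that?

It's most likely an optical effect. Different anchoring would have followed the plate when you flipped the cell, whereas this follows the distance from the objective.

Light from the far side crosses nearly 20 µm of birefringent E7, and switching changes that path, so your ratio includes collection efficiency as well as local tilt. There are two likely contributions:

- Switching changes the index from about 1.74 towards 1.52 for light polarised along the rubbing, shifting and distorting the deep focus by up to a few microns. Run full depth scans in both states and compare equal fractions of the apparent thickness. If the asymmetry disappears, you were sampling different places.
- The confocal throughput changes through aberration and polarisation mixing. Open the pinhole or lower the NA, and see whether the ratios converge. Also check that the polarisation is exactly along the rubbing.

To correct it, divide the nitrile area S by the area N of a polarisation-insensitive E7 band in the same spectrum, which shares the sampled volume and its losses. Try 625 cm⁻¹, the reference for 5CB. It may behave differently in E7, so check that it stays constant as you rotate the polarisation on an aligned, untwisted cell. Then compare R = (S_off/N_off)/(S_on/N_on) between depths, propagating the reference's noise. If the gap vanishes, it was optical, though a thin anchored layer could remain unresolved.

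Use R for your numbers, since even the near-side 3x may include an optical factor. If no band passes the check, measure each plate with it facing the objective. If those agree, you have no evidence of unequal anchoring. A thinner cell will reduce the artefact if you need the whole profile.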